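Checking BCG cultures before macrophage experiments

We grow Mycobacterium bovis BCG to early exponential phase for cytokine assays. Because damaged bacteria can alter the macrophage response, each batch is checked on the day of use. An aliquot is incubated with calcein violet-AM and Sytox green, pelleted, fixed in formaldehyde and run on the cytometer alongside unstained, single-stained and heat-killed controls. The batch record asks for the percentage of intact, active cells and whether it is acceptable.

1. Start by expecting about 90–95% calcein-only and 0–5% Sytox-only. Calcein crosses the mycobacterial envelope well and both dyes withstand fixation, so allowing for handling losses with a pass mark of 60–70% would let poor batches through.
2. Set the calcein threshold on unstained cells, keeping over 95% of them double-negative, to exclude autofluorescence.
3. Extend the live polygon along the Sytox axis around the entire live cluster of a young, untreated, dual-stained sample. Healthy cells carry some green background, which quadrants from unstained cells can score as damage.
4. Enclose dual-stained, heat-killed cells to locate the dead gate. The remaining upper region is double-positive.
5. Inspect single stains for spillover, and confirm that mixtures with 0, 25, 50, 75 and 100% killed cells read correctly. The expected range rests on one laboratory's experience with M. tuberculosis H37Rv, so it needs verifying for BCG in our medium.
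6. If a batch reads low, review its gates and then its age, because ageing cells become double-positive even while colony counts remain high.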